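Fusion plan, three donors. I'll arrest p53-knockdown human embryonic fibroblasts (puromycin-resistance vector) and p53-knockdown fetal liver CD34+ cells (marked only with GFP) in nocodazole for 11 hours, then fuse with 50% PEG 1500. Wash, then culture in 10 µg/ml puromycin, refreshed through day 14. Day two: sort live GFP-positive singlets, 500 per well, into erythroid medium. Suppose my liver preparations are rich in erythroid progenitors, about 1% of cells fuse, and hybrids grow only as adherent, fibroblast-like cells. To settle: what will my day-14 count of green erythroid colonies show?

A green erythroid colony needs a founder that carries GFP, survives puromycin and still grows as a blood cell. Unfused fibroblasts are resistant but lack GFP, so the sort removes them. Fibroblast–liver hybrids are green and resistant, but grow only as adherent, fibroblast-like cells.

Could unfused liver progenitors get through and be mistaken for erythroid hybrids? They start out roughly a hundred times more numerous than fused cells, and some may still sort as live on day two. To form colonies, though, they would have to divide repeatedly over twelve more days in puromycin with no resistance gene. About 1–2 µg/ml usually kills such cells within a few days, and I am using 10 µg/ml, refreshed throughout. Knocking down p53 may delay death, but it cannot restore protein synthesis. Liver–liver fusions are just as sensitive.

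Any green growth will therefore be adherent, fibroblast-like hybrids. My day-14 count of green erythroid colonies should be essentially zero for all three donors.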